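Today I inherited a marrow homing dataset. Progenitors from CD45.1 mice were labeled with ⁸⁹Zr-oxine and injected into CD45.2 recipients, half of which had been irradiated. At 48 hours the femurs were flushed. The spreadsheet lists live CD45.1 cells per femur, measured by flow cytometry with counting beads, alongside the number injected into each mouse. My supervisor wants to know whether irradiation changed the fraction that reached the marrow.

The natural first move is to divide donor cells per femur by cells injected and compare the groups. Does the zirconium label argue against that? It causes trouble when radioactivity stands in for cell number, because metal from dead cells collects in bone, and such experiments call for deferoxamine from before injection onward. These numbers, however, are intact, living cells identified by a donor antigen. Loose zirconium cannot register as one of those. I will calculate the fraction for each mouse and report the group difference with its confidence interval.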